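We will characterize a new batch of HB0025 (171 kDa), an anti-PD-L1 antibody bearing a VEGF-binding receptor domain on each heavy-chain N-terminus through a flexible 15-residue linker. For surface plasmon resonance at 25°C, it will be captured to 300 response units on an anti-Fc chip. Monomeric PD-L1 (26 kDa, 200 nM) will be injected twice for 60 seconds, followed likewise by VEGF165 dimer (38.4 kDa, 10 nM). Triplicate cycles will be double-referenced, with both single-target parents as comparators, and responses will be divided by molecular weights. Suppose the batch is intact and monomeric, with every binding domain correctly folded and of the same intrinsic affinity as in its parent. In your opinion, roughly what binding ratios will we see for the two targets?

Response scales approximately with bound mass, so 300 RU of HB0025 corresponds to about 46 RU for each PD-L1 bound per antibody and 67 RU for each VEGF dimer.

The two Fabs can each bind one PD-L1 monomer. VEGF165, however, has a receptor-binding site at each end of the dimer, so the antibody's two flexibly tethered receptor domains can grip a single dimer together. Avidity favours this arrangement, as it does in VEGF traps. Both analyte concentrations should be well above their dissociation constants, and the repeat injections will show how nearly binding has levelled off.

Could PD-L1, arriving first, obstruct VEGF? That would require the receptor domains to be held close against the occupied Fab tips. Each linker can extend up to roughly 5 nm and bend freely, and PD-L1 is small, so substantial obstruction is unlikely and injection order should matter little.

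Expect about two PD-L1 molecules (roughly 90 RU) and one VEGF dimer (roughly 65 RU) per HB0025, similar to the respective parents, with measured values probably slightly below these ideals.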